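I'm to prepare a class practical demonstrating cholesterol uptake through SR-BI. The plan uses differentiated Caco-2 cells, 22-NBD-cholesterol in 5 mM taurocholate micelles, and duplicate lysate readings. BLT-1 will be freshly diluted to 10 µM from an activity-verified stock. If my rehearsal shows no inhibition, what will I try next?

Dead inhibitor is the obvious suspect, but the verified stock answers that.

What I'm actually following is a derivative, and an extra group can rewrite a small molecule's interactions while its distribution looks fine. I remember that a tagged fungal protein can reach its proper compartment yet be inactive, for reasons still unknown.

My cells could similarly glow convincingly while the sterol bypasses SR-BI, probably passively. I should expect vehicle-level readings, from which students would conclude that the receptor does nothing.

So NBD can hide the activity I'm demonstrating, and pooling the class's wells won't help. I'll try 5 µM 21-methylpyrenyl-cholesterol, expecting over 60% inhibition. Labs get differing results, so I'll rehearse both probes together. I won't present NBD as passive without ezetimibe and knockdown checks, and I'll build the practical around whichever tracer responds.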